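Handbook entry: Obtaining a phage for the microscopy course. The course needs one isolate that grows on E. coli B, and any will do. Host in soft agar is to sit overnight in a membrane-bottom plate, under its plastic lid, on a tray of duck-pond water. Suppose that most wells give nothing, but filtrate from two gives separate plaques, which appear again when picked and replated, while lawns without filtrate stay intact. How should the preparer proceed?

Go ahead and purify the phage. A loose lid matters when you need to trust a negative or a titre: with lambda on E. coli overnight at 37 °C, soft-agar wells yield phage under adhesive PCR film and none under a loose lid. Here you would already have a confirmed phage, and one isolate is all the course requires. A reduced yield cannot undo that, so the enrichment does not need repeating.

1. Choose a well-separated plaque from the replating. Distance from its neighbours lowers the chance of carrying two phages forward.
2. Pick it with a sterile tip into phage buffer and let it soak, so that particles can diffuse out of the agar.
3. Make tenfold dilutions and plate them with fresh host in top agar. A series ensures that at least one plate has separate plaques. Include a host-only lawn so that you can recognise defects in growth.
4. Continue until you have completed three rounds of single-plaque picking and the plaques look consistent. Pond water can hold several phages, and each round helps to separate them.
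5. Plate enough of the final pick to give nearly confluent lysis, flood the plate with buffer and collect the liquid after a few hours. This builds up the stock, however little the original well contained.
6. Spin out the debris and filter the supernatant to remove remaining bacteria.
7. Titre the stock and refrigerate it. This is the concentration that the course will need to know.
8. Record the source, host and cover. Do not use the blank wells to claim that phages are scarce in the pond, since the lid may have lowered recovery.

Make adhesive film the default for future enrichments. For this job, keep the isolate and hand the purified stock to the course.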